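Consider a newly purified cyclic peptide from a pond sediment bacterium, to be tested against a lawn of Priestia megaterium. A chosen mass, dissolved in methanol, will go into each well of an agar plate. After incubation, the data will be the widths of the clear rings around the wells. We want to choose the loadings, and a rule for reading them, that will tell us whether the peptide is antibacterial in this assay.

Let z(m) be the ring width produced by a mass m. Peptide spreads out from the well while the bacteria multiply, and a ring appears where growth is prevented. With too little peptide, z is zero even for a real antibiotic.

The usual argument adds a premise: z never falls as m rises. It would follow that z(M) = 0 at a large mass M implies z(m) = 0 for every smaller mass, so one heavy load would settle the question.

That premise has a counterexample. For one cyclic depsipeptide against one bacterial strain, z peaks near 5 µg and is zero at ten times that. The cause is unknown, and so is how widely this occurs, but one exception is enough to stop us assuming the premise for a new peptide.

We must therefore allow that z is positive only between a lower limit L and an upper limit U. A blank can then mean m < L, m > U, or no activity at all. No single blank separates these cases. Since we do not know the scale of L or U, we must sample several orders of magnitude.

A working series is 0.05, 0.5, 5, 50 and 100 µg in 7 mm wells, in triplicate, with a methanol-only control. Diluting one stock keeps the material identical. Fixing the volume at 50 µL gives concentrations c = m/V of 1, 10, 100, 1,000 and 2,000 µg/mL. Record both c and m, since either might govern the loss.

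The reading rule follows. If z rises or levels off, standard analysis holds within the tested range. If z falls, add intermediate masses to bracket L and U, and repeat the high-dose blanks on one plate with an active dilution, which excludes dead stock and an insensitive lawn. Report the lowest active, best and highest active doses without fitting a rising or saturating curve across the fall. Conclude no activity, at these doses in this assay, only if z is zero throughout.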